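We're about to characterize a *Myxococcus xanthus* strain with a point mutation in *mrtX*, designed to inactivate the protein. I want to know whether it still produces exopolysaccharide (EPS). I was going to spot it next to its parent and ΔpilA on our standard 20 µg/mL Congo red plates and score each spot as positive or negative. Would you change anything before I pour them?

What catches my eye is an inactive *mrtX* allele paired with that dose of Congo red. At 20–30 µg/mL, the dye inhibits the deletion mutant more than its parent, although other stains find no EPS defect. Your allele may behave likewise, in which case a "negative" could simply be a spot that barely grew.

Pour 0.5% CTT, 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, plus a set without dye. Spot 20 µL of each strain at 3 × 10^8 cells/mL and leave them for five days at 33°C.

Look at growth first, because there is no assurance that these dyes are kinder. Each strain should match its own dye-free spot. If it doesn't, try reducing the dye, at some possible cost in contrast. Then compare ultraviolet fluorescence or blue color with both controls.

Call parent-like staining "no detectable EPS defect." If the mutant grows well but stains weakly, and the wild-type gene restores staining, report reduced EPS.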